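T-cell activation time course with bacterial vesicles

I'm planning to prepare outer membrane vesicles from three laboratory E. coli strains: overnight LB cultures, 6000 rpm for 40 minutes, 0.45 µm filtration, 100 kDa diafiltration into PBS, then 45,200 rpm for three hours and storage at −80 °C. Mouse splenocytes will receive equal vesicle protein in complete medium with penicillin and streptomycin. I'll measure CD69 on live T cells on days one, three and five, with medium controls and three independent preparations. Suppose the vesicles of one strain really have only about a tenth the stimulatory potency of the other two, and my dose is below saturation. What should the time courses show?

The first place to look for an unwanted stimulus is the harvest. Centrifugation removes most bacteria and a 0.45 µm filter removes nearly all the rest, but an occasional cell could pass or enter during handling. It would then be retained by diafiltration and pelleted with the vesicles. To distort the comparison, however, survivors would have to multiply substantially after freezing and dilution into penicillin and streptomycin. That is unlikely for ordinary laboratory E. coli, and outgrowth would usually reveal itself through cloudy, acidic medium. A few non-growing cells would add negligible material beside the vesicle dose. Plating an aliquot is a sufficient check.

Further along, diafiltration and pelleting discard most small soluble proteins, while flagella and large aggregates can remain and count towards the protein dose. Differences in vesicle yield are corrected by dosing equal protein, but differences in purity are not. Erasing a tenfold potency gap would nevertheless require a roughly tenfold opposing difference in vesicle content, or a dominant contaminating stimulus, and nothing given suggests either.

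In the wells, vesicles mainly stimulate innate receptors on myeloid cells and B cells, whose cytokines induce CD69 on T cells. The signal therefore largely reflects bystander activation. CD69 rises early and can subsequently fall, while cell death changes which cells remain in the live gate. These effects could narrow the differences by day five, but should have little influence on day one.

The weak strain should give clearly less CD69 than the other two, which should resemble each other, and its curve should lie nearer the medium control. Separation should be clearest on day one and probably persist on day three, with the curves possibly converging by day five. The difference in CD69-positive cells need not be tenfold, because the dose response is nonlinear. A titration should instead show that about ten times more of the weak preparation is needed for the same response.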